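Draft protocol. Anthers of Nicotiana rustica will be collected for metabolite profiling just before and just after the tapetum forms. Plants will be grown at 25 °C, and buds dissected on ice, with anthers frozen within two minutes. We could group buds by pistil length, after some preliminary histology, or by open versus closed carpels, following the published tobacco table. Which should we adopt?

Comments. The second option uses a two-state character in one organ to locate an event in its neighbour. That works only if both switch together. When the character is slow to change, the event can fall well inside a single category.

Your open class could therefore include anthers that have already made a tapetum. This would dilute the contrast, and metabolites that rise early might seem not to change. For N. rustica this is a suspicion, but in short-day Xanthi tobacco the inner tapetum leads fusion by roughly two days, despite the table. Unfused carpels there cannot tell you the anther's stage. Take the first option, as follows.

1. Fix buds from your own growth conditions, ranging from barely arched carpels to fully joined ones.
2. Score the inner tapetum, outer tapetum and carpels independently in each. Confirm fusion in sections, since touching tips can retain separate epidermises.
3. Measure each pistil, using sections below 3 mm, and plot the scores against length.
4. Set collection windows on either side of inner tapetum formation, excluding lengths at which buds disagree.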